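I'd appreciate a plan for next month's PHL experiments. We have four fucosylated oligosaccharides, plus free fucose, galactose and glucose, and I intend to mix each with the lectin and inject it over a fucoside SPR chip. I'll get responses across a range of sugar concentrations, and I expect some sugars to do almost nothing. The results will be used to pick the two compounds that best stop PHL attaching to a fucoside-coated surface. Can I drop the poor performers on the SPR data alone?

Run every inhibition series against the same fucoside surface at one fixed PHL concentration, because that comparison directly measures the blocking you want.

Poor competition misleads when it is taken to mean that a free sugar doesn't bind, or that it would be an inert control. Galactose and glucose both bind PHL while competing poorly, and claims of that kind need a direct measurement in solution. You are selecting compounds that stop attachment to fucoside, however, and a sugar that binds elsewhere without stopping attachment is correctly rejected. For PHL's fucosylated ligands, SPR competition also gives relative potencies within about twofold of calorimetry, so go ahead as planned.

1. Choose a PHL concentration that gives a clear, reproducible response without saturating the surface.

2. Prepare a dilution series of each sugar in running buffer, add the lectin, and let the mixtures equilibrate.

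3. Inject each mixture over the fucoside channel and a blank reference channel. Subtract the reference response and matching sugar-only injections, since concentrated sugar changes the refractive index.

4. Regenerate between injections, and repeat the lectin-only sample at intervals to confirm that the surface is stable.

5. Read every response at the same time point. Calculate percentage inhibition as 100 × (1 − response with sugar/response without sugar).

6. Fit inhibition against concentration to obtain the IC50, using independently prepared replicates. If a sugar never reaches half inhibition, record its IC50 as greater than the highest concentration tested.

7. Divide the IC50 of fucose by that of each compound to obtain its relative potency.

Describe the poor performers as weak inhibitors of attachment to fucoside and drop them without further measurements. Take forward the two compounds with the lowest IC50 values.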